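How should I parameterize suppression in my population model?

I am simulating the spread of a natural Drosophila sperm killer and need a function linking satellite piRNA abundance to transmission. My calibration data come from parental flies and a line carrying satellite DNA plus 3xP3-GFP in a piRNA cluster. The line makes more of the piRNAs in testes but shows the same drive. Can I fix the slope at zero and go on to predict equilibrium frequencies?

Leave the slope free for now. Your calibration assumes that the extra reads represent functional piRNAs, and a strong promoter such as 3xP3 inside a cluster may break that link. A false zero would eliminate piRNA-mediated suppression from every simulation. Support for this artifact is narrow, so test it directly.

Have GFP and its promoter removed, using Cre for a floxed cassette or editing otherwise. After crossing out Cre and checking the retained insert by PCR, resequence and reassay all three lines in a shared background, with at least ten sires each.

Estimate transmission per sire as k = D/(D + wN). Here D and N are his driver and non-driver offspring, and w is the corresponding ratio from heterozygous dams. Fit the slope using the parental and GFP-free lines, separately for each driver haplotype, and stay within the measured doses.

Check the direction by elevating piRNAs from the satellite's own locus. Kipferl knockouts help only if replicated libraries demonstrate elevation in those sires' genotype, specifically in testes. Because other repeats also respond, they cannot set the slope alone.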